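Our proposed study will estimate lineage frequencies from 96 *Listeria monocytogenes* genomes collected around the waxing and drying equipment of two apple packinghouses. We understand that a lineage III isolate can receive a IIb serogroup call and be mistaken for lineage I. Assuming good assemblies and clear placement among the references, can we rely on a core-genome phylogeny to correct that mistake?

Yes. Certain lineage III strains type as IIb because they carry ORF2819. A core-genome phylogeny corrects the assignment because it draws on variation throughout the genome, where one marker cannot dictate placement.

We will profile all 96 isolates at 1,827 core loci, include references spanning the four lineages, and apply neighbor joining to the pairwise allele differences. Serogroups will be recorded separately. Most IIb clones should fall in lineage I, but wherever the two results conflict, our frequency estimates will use the lineage given by the tree.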